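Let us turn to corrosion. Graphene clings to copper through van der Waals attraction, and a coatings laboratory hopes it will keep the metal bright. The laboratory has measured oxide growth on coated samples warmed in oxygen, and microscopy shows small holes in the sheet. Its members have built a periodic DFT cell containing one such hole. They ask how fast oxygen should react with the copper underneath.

Notice that nobody knows where the graphene sits during reaction. Under weakly bound films, lateral position can move a barrier by over half an electronvolt, though you must check the size for graphene. Freezing the sheet hides this uncertainty and prevents lifting. Instead, run two sets of pathways from one optimized structure, one with the carbon atoms entirely free and one with only their x and y fixed. Include oxygen's passage through the hole in both. Feed each set into its own kinetic model, and compare oxidation rates to learn whether sliding matters.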